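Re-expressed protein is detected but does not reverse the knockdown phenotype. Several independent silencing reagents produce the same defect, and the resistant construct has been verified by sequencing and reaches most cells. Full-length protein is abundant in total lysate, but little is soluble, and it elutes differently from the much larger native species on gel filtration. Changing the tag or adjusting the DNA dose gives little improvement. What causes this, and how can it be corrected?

Most likely your protein is a subunit of a complex and is being made without enough of its partner. Unpaired subunits often aggregate, which explains the abundant but insoluble protein and its failure to reach native size. The knockdown may also have destabilized the partner. Agreement between independent reagents makes off-target effects unlikely.

Identify the partner from the literature or by immunoprecipitating the native complex for mass spectrometry, then blot for it in control, knockdown and rescue cells. Co-express the two, starting at a 1:1 plasmid ratio or from one bicistronic vector with a moderate promoter. Include a partner-only control. Recovery of solubility, native elution and function together would confirm the explanation.

If that fails, check whether you cloned the isoform your cells express, since a sequence-perfect ORF can still lack an assembly region. After that, consider misfolding from rapid synthesis. Lowering the DNA dose often leaves individual cells overloaded, so try a stable, low-copy inducible line. Better solubility after a day at 30 to 32 °C would point toward a folding problem.

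Where possible, start expression before the knockdown, so the resistant protein can enter new complexes while partners are still available. The fallback is to edit silent resistance mutations into the endogenous gene, which preserves native dosage and splicing.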